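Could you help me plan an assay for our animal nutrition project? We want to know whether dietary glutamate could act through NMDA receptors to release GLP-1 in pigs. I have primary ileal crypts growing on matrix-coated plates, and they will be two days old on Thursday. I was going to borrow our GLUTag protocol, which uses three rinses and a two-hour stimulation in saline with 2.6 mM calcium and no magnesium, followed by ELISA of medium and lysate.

Put 1.2 mM MgCl₂ in your rinses and stimulation buffer. Primary crypts can detach quickly without magnesium, despite the calcium, and GLUTag tolerance does not predict theirs. Lost crypts shrink the lysate, which can mimic increased percentage release. The evidence is only an informal observation, so check your pig cultures. Take spare wells through the whole procedure, stimulating at 1.2, 0.6, 0.3 and 0.1 mM, and count the same fields before and afterwards. Adopt the lowest level that preserves attachment, LDH leakage, basal release and the forskolin/IBMX response at their 1.2 mM values. Residual channel block will leave a negative result inconclusive.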